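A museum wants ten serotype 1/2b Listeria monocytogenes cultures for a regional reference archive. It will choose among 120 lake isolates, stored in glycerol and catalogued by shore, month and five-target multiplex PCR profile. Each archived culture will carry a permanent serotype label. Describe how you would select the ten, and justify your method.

Model answer: The catalogue offers an indirect identifier for a population beyond its familiar range. Specificity shown in one context may fail in another. In worms, a germline-specific promoter can yield intestinal expression too, possibly because of introns in the attached gene. The mechanism differs, but selecting by bands could likewise include unintended types, here under permanent 1/2b labels.

Lake isolates showing only prs and LMOf2365_2059 may be 4b of sequence type 782, which lacks LMOf2365_1900, or 1/2a that has lost lmo0737 and gained LMOf2365_2059. Repeat PCR cannot distinguish them. I would shortlist by bands, sequence the candidates, and accept those whose core genomes cluster with serotyped 1/2b references. Lineage I membership alone is insufficient, since that 4b clone belongs there too.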